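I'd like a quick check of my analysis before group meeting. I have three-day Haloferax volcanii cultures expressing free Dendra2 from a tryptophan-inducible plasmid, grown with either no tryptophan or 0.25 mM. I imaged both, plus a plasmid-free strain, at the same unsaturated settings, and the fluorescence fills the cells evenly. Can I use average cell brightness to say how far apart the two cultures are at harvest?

Yes, you can. Extra care is needed with stable, self-assembling fusions, where dim spots from stationary-phase leakage can be as common as bright, probably aggregated induced foci. Your Dendra2 is unfused and does not assemble into foci, so neither spot analysis nor a regrowth test is needed.

Outline the cells, subtract background from each mean pixel value, and plot all three distributions. Subtract the plasmid-free average from each culture's average, then compare them. Any uninduced signal is a real part of the harvest level you want to measure.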